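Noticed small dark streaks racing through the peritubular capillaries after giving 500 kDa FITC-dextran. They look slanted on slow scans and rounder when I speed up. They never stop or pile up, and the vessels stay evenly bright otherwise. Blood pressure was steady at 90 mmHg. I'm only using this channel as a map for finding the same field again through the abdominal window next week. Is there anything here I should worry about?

No, that is what healthy capillaries look like. The streaks are red blood cells, which exclude the dextran and show up as shadows in the bright plasma. They move while the microscope builds the image line by line, so slow scans draw them as slanted streaks and faster scans come closer to their real shape. Continuous movement, even filling and a pressure of 90 mmHg all point to a well perfused field.

For a cleaner map, average eight to sixteen frames, which smooths the shadows into solid vessels. Take a low magnification overview or tile scan, then a short stack at your working magnification from the capsule downwards, in steps of about 2 micrometres. Note the depth of your field, the orientation of the mouse and the position relative to a fixed mark on the window. Stage coordinates will only get you close, because the kidney can shift or rotate a little between sessions.

Next week, plan on injecting dextran again, since today's will have largely left the circulation. Position the mouse the same way, find a large vessel or distinctive branch point in the overview, and work inwards from there. Save the tubular autofluorescence today as well, because the shapes of the tubules make excellent landmarks and let you find the field before you inject anything.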